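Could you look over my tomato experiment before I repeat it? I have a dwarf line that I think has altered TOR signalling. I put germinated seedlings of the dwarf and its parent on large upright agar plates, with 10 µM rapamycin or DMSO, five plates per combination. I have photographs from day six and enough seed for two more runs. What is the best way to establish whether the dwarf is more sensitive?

A root's six-day growth is the sum of six daily gains, and rapamycin may have reduced only the first one or two. Its effect on agar can wear off that quickly in Arabidopsis, perhaps as it comes out of solution. The evidence is slim and may not carry over to tomato, but if it does, your photographs will make both lines look less sensitive and more alike than they are. Use one run to learn the timing and the other to test your idea.

Pour fresh plates and keep them dark until use. Match DMSO throughout, say at 0.1%, and give each line its own controls. Stay at 10 µM, since extra rapamycin may simply precipitate.

The essential change is to dot each tip's position on the back of the plate at transfer and every 24 hours for six days. Look for precipitate as you go. At the end, scan with a ruler and trace from dot to dot.

For each day, divide the dwarf's mean gain on rapamycin by its mean gain on DMSO that same day. Do likewise for the parent. Plot both ratios over time, with error bars from replicate plates. Running totals would hide the moment of recovery.

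Let the first run set a single window for both lines. If the ratios head back towards 1, take the days before that happens, probably the first two, and report recovery time separately. If they settle at a lower level, use that plateau or the total. In the second run, test the line-by-treatment interaction on log growth in your window, accounting for plate, and show all six days.

Include AZD-8055 as a stable TOR inhibitor. If roots rebound only on rapamycin, suspect the compound before inferring resistance. To claim altered TOR sensitivity, compare the AZD-8055 concentrations that halve growth, starting with roughly 0.03–10 µM and adjusting for tomato. Keep rapamycin for any question about FKBP12, which AZD-8055 does not need.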